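An imaging researcher would assume that a better-sustained brain signal means less adaptation. From my reading, it needn't. Every stimulus leaves a negative tail that drags down subsequent responses, so people with slight tails keep a higher signal while adapting just as much.

I find a similar trap with macrophages. Offered equal numbers of two bacterial strains, they can take up more of the mutant. The surplus probably makes up for its feebler cytokine induction, so the deleted protein looks dispensable. Each time, a side difference between groups leaks into the score.

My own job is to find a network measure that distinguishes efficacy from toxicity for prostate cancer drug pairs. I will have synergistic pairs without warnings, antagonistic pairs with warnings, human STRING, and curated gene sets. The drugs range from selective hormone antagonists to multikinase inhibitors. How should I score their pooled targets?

Target breadth is my side difference, and it could leak into any simple distance, as tails do into plateaus and uptake into cytokine. Whether breadth or centrality is really responsible is unsettled. Still, raw separation tends to put synergistic, unflagged pairs nearer both disease and toxicity genes, so I would be marking promising pairs as toxic.

I won't use closeness for risk. Accounting for the side difference is the remedy in both cases, but here I can't assume it restores the intuitive direction. I'll propagate instead, with edges above 400 and restart 0.5, and run positive-tailed enrichment on non-seed genes above the elbow. I expect disease scores to be higher for synergistic pairs, and general toxicity and liver scores for flagged ones. Cardiotoxicity and neurotoxicity may remain reversed, so I'll keep them apart and check their overlap with disease genes.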